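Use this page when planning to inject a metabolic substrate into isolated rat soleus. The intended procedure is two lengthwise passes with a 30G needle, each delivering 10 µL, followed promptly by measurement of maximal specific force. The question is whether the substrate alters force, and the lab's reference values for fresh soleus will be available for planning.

A quick comparison with fresh soleus could blame the substrate for injection damage. Such passes, even dry, cost isolated rat extensor digitorum longus about 30% of maximal specific force, but the loss in soleus is unestablished.

1. Inject vehicle into four or five solei to test your procedure.
2. Hold the opposite muscles uninjected equally long, so timing cannot explain a difference.
3. Compare maximal specific force, since twitches can miss damage.
4. If they match, use ordinary vehicle controls. If injected muscles are weaker, plan with your measured ratio and judge the substrate against identically injected vehicle.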